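A water engineer who keeps getting positive Legionella tests would naturally assume that the outlet needs stronger treatment. Yet other bacteria can turn Legiolert culture wells brown or cloudy, and it takes an independent test, such as PCR, to identify what grew. A selection rule can admit strangers whenever it meets a new community.

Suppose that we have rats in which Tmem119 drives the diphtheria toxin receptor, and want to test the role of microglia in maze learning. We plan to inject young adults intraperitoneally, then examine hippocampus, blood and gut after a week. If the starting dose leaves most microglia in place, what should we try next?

One gene is being trusted to single out a cell type across another species' organs, where other cells may use it too.

- The brown well corresponds to Tmem119 expression.
- Legionella corresponds to microglia.
- The other bacteria correspond to peripheral cells expressing the gene.
- PCR corresponds to identifying lost cells with unrelated markers.

Simply escalating could yield a "microglial" phenotype in animals missing something else. In constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice, lung interstitial macrophages express both genes and disappear at roughly a tenth of the dose known to reduce microglia. That justifies suspicion in rats, although the doses won't transfer.

Next, therefore, survey Tmem119 across rat organs. Retitrate with doses below the starting one as well as above it, and collect brain, lung and other expressing tissues on days 1, 3 and 7, counting interstitial and alveolar macrophages separately.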